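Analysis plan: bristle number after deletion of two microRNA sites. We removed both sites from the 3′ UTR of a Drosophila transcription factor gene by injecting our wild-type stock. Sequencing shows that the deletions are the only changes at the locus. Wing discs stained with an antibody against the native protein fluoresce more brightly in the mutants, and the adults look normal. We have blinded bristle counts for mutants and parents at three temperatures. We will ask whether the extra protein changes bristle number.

We will compare mutants directly with their parents. A normal phenotype can mislead when the overexpressed protein carries a knock-in tag, which may weaken it enough to hide the effect of the excess. That would require repeating the deletions in untagged flies. Here the coding sequence is untouched and the fluorescence comes from staining, so no additional lines are needed. For each temperature, we will report the difference in mean bristle number with its confidence interval. A narrow interval around zero will indicate little or no effect under those conditions.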